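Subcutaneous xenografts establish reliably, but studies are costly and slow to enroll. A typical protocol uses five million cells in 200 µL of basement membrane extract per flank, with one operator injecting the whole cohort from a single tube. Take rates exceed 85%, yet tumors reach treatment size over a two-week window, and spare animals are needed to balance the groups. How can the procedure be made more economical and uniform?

Reduce the injection to 100 µL of extract mixed 1:1 with cells in cold PBS, and stop drawing the whole cohort from one tube. The first change cuts matrix use by about 75%, while the second addresses the likeliest source of spread: cells settling, warming and losing viability during the session. Keep final matrix protein at roughly 4 mg/mL or more so that it gels.

Divide one log-phase harvest into tubes for about five mice each, hold them on ice, and remix before loading each chilled, low dead space syringe. Inject within about 30 to 60 minutes, at a consistent site in age-matched animals, pausing ten seconds before withdrawal to limit leakage.

Existing records can identify the cause. If time to treatment size tracks injection order, handling is responsible. Random scatter points toward placement or leakage, which brief isoflurane anesthesia helps control.

Before switching, compare the current method with five million and two million cells in the new format, using five or six mice each. Many lines tolerate the lower dose, although they reach size later. Retain more matrix if take falls.

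Some variation will persist, so enroll on a rolling basis, randomizing in blocks as tumors reach 100 to 150 mm³ and counting that as each animal's day zero. This usually reduces the spares needed.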